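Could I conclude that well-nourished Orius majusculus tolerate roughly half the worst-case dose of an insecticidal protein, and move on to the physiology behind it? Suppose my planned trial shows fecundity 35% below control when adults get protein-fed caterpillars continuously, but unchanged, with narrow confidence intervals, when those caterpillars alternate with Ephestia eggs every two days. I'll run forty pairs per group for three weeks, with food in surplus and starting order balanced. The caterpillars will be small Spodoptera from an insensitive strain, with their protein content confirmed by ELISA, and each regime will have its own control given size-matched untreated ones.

Alternating every two days gives the bugs treated caterpillars for about ten of twenty-one days. That halves the time on offer, but dose is concentration multiplied by the amount eaten, and the ELISA supplies only the concentration.

Would a bug eat as much caterpillar per day in both regimes? Ephestia eggs are rich, immobile and available in surplus, whereas even small Spodoptera must be subdued. A female coming off two days of eggs could plausibly feed lightly until they return, since two days is a short gap for a well-fed adult. A female given only caterpillars cannot wait out three weeks. If the first eats a third as much on caterpillar days, she receives a sixth of the worst-case dose, and unchanged fecundity could simply reflect low exposure.

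Does anything in the design exclude that? The matched controls account for the nutritional difference between regimes, and the insensitive strain and size matching make sickly prey an unlikely cause of the 35% loss. Balanced starting order handles sequence effects, and narrow intervals would exclude a substantial hidden decline. But bugs that barely touched the caterpillars would produce equally narrow intervals around no effect.

Could counting dead prey settle it? Orius sucks out its prey and can abandon it partly consumed, so kills may greatly exceed meals. Protein in the predator is also an imperfect guide, because gut contents turn over quickly and mostly reflect recent feeding. The quantity needed is the mass ingested over a whole cycle.

So I would not draw the half-dose conclusion from the trial as planned. Add one measurement: in a subset of females from both treated regimes, estimate caterpillar mass consumed across full four-day cycles, weighing pooled prey before and after exposure and correcting with predator-free batches of live and freshly killed larvae. If alternating females ingest near half as much protein, you can report tolerance of that intermittent dose and pursue the physiology. If they ingest much less, claim tolerance only at that intake and postpone the physiology.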